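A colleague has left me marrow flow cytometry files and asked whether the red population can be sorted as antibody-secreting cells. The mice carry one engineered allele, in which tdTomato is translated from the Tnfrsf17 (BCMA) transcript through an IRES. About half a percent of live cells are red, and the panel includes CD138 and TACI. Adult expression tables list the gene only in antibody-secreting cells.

Those tables would mislead me with constitutive BCMA-Cre, which marks the whole mouse: the gene fires briefly at the 4- to 8-cell stages, and recombination is permanent. Predicting any Cre driver means checking each stage through early post-implantation. But here tdTomato comes straight from the Tnfrsf17 message, with no recombinase involved. Any protein made in the embryo was diluted or degraded long ago, so red means recent expression and the adult tables apply. I will gate all red cells, confirm that they are CD138+TACI+, and book the sorter.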